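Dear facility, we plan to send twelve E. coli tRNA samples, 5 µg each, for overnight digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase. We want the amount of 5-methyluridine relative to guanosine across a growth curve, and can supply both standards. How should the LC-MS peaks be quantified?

With modified residues entering a long catalytic treatment, we ask whether any might emerge in an uncounted form. That takes a susceptible structure, as when iron added to an enzyme assay rearranges a peroxide product, probably by breaking its oxygen–oxygen bond. Our digestion can release mnm5s2U and its seleno and geranyl relatives partly as unidentified products 154 Da heavier, making them read low.

Your targets are outside that group. The product is associated with those hypermodified wobble uridines, and is not seen for ordinary modifications such as 5-methyluridine or for guanosine. We will therefore digest as usual, integrate the two free nucleosides, convert each area with its own standard curve, and report the molar ratio.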